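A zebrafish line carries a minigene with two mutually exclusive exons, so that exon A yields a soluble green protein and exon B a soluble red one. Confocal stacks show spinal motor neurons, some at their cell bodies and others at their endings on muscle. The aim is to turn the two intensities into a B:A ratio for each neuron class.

Pooling red/green readings assumes equal detection and one ratio per neuron, yet terminals may favor the dominant exon more than somata. That evidence covers one fly gene, so test it here.

Let M be a compartment's molar B:A reporter ratio and k red's relative detectability. Red/green gives R1 = kM. With fluorophores swapped, green/red gives R2 = M/k. Hence M = sqrt(R1 × R2).

Changing M moves both readings together, whereas changing k moves them oppositely. Thus log2(terminal reading/soma reading) keeps its sign across constructs for exon-linked shifts and reverses for color artifacts. Compare classes within one compartment.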